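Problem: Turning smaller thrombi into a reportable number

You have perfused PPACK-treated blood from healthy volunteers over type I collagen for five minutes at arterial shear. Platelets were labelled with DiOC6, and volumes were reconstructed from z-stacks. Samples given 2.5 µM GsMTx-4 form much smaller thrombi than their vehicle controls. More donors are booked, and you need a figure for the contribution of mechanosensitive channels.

Thrombus volume in whole blood depends partly on P2X1, and this dose of GsMTx-4 lowers P2X1 calcium responses by roughly 40%. The drop from vehicle may consequently be larger than the mechanosensitive contribution.

To fix this, repeat the perfusions with P2X1 fully inhibited on both sides of the comparison. Divide each donation into vehicle (C), GsMTx-4 (G), 1 µM NF449 (N) and the combination (NG), keeping solvent equal. Report 100 × (1 − NG/N) as the P2X1-independent, GsMTx-4-sensitive percentage. Also give 100 × (N − NG)/C, which expresses that loss against untreated volume, and label both denominators.

To verify the block, challenge Fura-2-loaded washed platelets with 10 µM α,β-methylene ATP in the presence of external calcium and 0.32 U/mL apyrase. NF449 should erase the response.

If NG falls below N, the peptide has an action beyond P2X1. If N equals C, investigate failed antagonist or desensitised P2X1 before going further. Expect NF449 alone to remove around a third of the volume, although that guide is rough and your own donors may differ.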